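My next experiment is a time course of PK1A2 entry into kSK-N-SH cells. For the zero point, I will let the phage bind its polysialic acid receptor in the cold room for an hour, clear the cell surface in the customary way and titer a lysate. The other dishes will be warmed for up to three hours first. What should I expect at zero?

Most people would use cold acid and expect almost no plaques. I should expect plaques anyway, because acid leaves PK1A2 on these cells, besides altering their shape. That residue would pass for entry.

The whole competition procedure clears visible surface phage: two medium washes, three five-minute rounds in medium with 1 mg/mL polysialic acid at 37 °C, and five PBS washes. Some phage may enter during those warm rounds, even in my zero sample. I'll treat every dish this way and subtract the titer of matched, unlysed cells from each lysate's titer.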